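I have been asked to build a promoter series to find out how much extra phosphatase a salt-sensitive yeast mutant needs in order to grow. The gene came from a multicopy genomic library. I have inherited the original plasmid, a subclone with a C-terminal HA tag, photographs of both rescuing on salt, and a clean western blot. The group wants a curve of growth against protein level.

The natural first move is to put the HA construct behind each promoter. But that assumes extra normal phosphatase rescues, and I have no evidence that anyone has tested it. If the library fragment ends inside the gene, translation runs into the vector and adds a tail. HA is also a tail. Both plasmids could work through an altered C terminus, and my whole curve would describe a mutant protein. The blot cannot tell me otherwise.

So I will first sequence both junctions and look for the native start and stop codons. If the frame enters the vector, I will translate to the first stop and note the residues lost and gained.

The deciding construct is the complete, untagged gene from wild-type DNA, with its own promoter and 3′ UTR, in the same vector. I will spot it beside both inherited plasmids and empty vector on the same salt plates.

If it rescues comparably, I will build the series from it. If it fails, I will rebuild the exact library variant, retest it, and tell the group which allele we could actually titrate.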